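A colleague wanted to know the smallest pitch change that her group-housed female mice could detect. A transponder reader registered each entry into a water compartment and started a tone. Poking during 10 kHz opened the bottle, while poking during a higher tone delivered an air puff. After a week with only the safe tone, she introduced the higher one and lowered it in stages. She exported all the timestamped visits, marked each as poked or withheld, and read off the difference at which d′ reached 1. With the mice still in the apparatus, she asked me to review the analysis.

My main concern was that she had treated every entry as an attempt to drink. Mice often run in and straight out again. Such visits look like withholding on either tone, driving both hit and false-alarm rates toward one. If about a fifth of visits are like this, a true d′ of 1 reads as roughly 0.8, and the threshold comes out too high. I recommended the following reanalysis.

First, she should plot visit durations from the safe-only week, separating visits with and without pokes. A narrow, brief, pokeless peak beside the broad drinking peak would justify filtering. Without one, her original scoring should stand.

Next, before recalculating anything, she should choose a cutoff that covers the narrow peak and has almost no poking visits below it. The value must come from her own cage, since it varies between setups. All shorter visits are removed, regardless of tone or response, and longer pokeless visits are kept.

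For each mouse and stage, she can then calculate (pokeless visits + 0.5)/(visits + 1), giving H for punished visits and F for safe visits on the same days. With z as the inverse normal cumulative distribution, d′ = z(H) − z(F), and the threshold is again its crossing of 1. The criterion, −[z(H) + z(F)]/2, tracks growing caution as the tones converge.

Her report should show both filtered and original thresholds, along with neighbouring cutoffs. The filtered value is not ground truth, because a mouse can leave quickly on recognising the punished tone. Losing a larger share of punished than safe visits would suggest this. Exclusion should chiefly lower false alarms, and she should distrust it if hits collapse.

Finally, I suggested checking for slower pokes on punished visits, which can reveal discrimination that binary scores miss, and rerunning an easy stage to confirm that the mice still follow the task.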